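The sensor Orange CaMBI 110 is meant to report calcium in neurons by emitting light. Letting it accumulate can backfire: it gathers into specks, possibly by cross-linking, and affected cells glow weakly and stop responding. A reporter can have an upper working limit as well as a lower one.

**Exercise**

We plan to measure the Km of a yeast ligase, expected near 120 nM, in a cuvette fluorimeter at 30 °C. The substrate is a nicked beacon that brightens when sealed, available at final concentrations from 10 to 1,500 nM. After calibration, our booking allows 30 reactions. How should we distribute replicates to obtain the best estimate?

**Solution**

It is tempting to replicate heavily at the top to fix the plateau. But that is where reporter molecules most often meet, and where more may give less. Abundant beacon is the counterpart of accumulated sensor. If it under-reports, repetition will merely tighten the error bars around a Km that is too low.

One ligation beacon has a ceiling near 300 nM, beyond which fluorescence is delayed and apparent rates sink, although limited gel evidence shows no inhibition to 1,200 nM. Suspect a limit here too. There may be no specks to see, so inspect the raw traces.

Spend six reactions first, on duplicates at 300, 600 and 1,200 nM. Give the other 24 to triplicates at eight concentrations safely below any lag, provisionally 11–225 nM, even though that reaches only twice Km. Check a downturn by gel before adding an inhibition term.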